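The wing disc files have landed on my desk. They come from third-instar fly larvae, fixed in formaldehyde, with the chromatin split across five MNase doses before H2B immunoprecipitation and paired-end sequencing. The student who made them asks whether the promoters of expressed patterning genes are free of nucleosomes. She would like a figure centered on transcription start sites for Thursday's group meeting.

A trough in my usual plot would not answer her. The gentlest dose already chops fragile nucleosomes below full length, and their scarce pieces vanish among intact particles if I plot every size together.

So the main panel will show only fragments below 140 bp from that gentlest dose, scaled per million fragments of that size. I will scale the short fragments from each other dose to their own totals too. If an upstream peak fills the mononucleosomal trough and shrinks as the dose rises, I will tell her those promoters carry unstable histone particles.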